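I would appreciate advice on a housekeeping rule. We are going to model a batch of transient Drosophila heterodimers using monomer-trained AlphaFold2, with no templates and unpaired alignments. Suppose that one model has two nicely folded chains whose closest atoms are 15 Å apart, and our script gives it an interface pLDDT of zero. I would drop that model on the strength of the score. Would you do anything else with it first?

No, your rule is right. Relaxing and scoring interface energy earns its keep when you must sort pooled models whose chains touch, some correctly and some not. It outperforms confidence there, though labs disagree and you should verify that on known structures. At 15 Å apart, your chains offer no interface to score. Keep averaging pLDDT over residues within 4 Å of the partner, and assign zero when there are none. Record this as a failed prediction, which leaves open whether the proteins bind, and discard the model.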